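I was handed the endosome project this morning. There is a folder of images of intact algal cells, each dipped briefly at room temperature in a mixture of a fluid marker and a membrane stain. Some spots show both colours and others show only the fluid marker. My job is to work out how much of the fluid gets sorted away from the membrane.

The natural first move is to count single-colour spots and call that sorting. But these dyes must cross a wall, and if one lags, early vesicles will miss it. Counting more cells would just repeat that bias.

I need both dyes in place before uptake starts. I'll load them together on ice for about 45 minutes, wash cold, rewarm, confirm recovery and compare with warm loading at equal chase times. If those spots mostly disappear, I'll suspect staining or detection, though the wall's role is unproven. Otherwise, I'll extend loading and check sensitivity before suggesting sorting.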